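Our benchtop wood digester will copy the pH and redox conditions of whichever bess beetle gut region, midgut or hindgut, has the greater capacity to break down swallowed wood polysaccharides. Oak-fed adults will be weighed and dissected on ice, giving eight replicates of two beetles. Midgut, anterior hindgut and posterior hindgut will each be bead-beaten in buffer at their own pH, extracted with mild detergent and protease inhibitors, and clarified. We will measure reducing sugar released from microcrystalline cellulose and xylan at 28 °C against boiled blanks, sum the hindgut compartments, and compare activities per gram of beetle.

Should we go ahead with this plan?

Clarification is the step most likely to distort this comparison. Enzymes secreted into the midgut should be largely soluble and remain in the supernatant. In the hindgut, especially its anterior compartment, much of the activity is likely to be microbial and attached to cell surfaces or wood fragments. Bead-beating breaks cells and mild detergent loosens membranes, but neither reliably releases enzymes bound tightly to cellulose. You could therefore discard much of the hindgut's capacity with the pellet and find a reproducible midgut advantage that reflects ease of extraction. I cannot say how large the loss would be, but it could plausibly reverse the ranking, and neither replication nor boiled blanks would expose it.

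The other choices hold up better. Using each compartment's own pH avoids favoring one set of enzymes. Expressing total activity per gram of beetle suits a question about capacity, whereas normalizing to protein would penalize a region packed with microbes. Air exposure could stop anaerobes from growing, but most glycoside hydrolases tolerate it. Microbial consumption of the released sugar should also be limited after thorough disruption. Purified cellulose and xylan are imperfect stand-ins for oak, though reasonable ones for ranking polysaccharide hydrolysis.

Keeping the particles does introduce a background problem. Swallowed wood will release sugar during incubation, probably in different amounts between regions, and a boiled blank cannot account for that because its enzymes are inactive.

An active sample incubated without added substrate would cover that. Yet recovering everything helps only if everything belongs in the measurement, so I should ask which enzymes can reach wood in a living beetle. Solid fragments stay in the lumen, and in the midgut a peritrophic membrane usually keeps them off the epithelium. Grinding the segment erases that boundary and adds enzymes stored in cells or anchored to the wall. If that share is larger in the secretory midgut than in the microbe-filled hindgut, the midgut could win on activity that the wood never encounters. I cannot predict the shares, so they need measuring.

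Do not go ahead with whole segments. Open each compartment, including the midgut's membrane, and gently wash all its contents into one tube, putting the wall in another before any bead-beating. Assay both unclarified, with the substrate-free controls. Then sum the two hindgut lumens, compare them with the midgut lumen per gram of beetle, and base the digester on that result.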